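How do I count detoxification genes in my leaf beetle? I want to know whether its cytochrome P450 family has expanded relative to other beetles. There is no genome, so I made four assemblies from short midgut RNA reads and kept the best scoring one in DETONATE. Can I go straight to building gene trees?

Reads are explained about equally well whether a transcript is assembled once or several times. DETONATE's RSEM-EVAL therefore rewards completeness while, despite its size penalty, tolerating duplicates and misassemblies that could mimic your expansion. Revisit the assembly choice first. Run TransRate with identical reads and length cutoffs. It favors lean assemblies, including fragmented ones, and may reverse your ranking. Labs differ on this, so check. Then count known proteins nearly covered by single contigs and, among assemblies with similarly good recovery, prefer fewer duplicated BUSCOs and uncovered bases.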